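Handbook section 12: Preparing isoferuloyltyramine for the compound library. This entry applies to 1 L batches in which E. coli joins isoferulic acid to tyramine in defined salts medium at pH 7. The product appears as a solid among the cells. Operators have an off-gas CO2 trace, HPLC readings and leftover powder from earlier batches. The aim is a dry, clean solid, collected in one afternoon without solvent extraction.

Cells make this amide faster than it initially precipitates, so dissolved product overshoots its solubility and respiration can dip.

1. Leave the leftover powder out. With the related feruloyltyramine, seeding suppresses the overshoot but worsens filtration, without preventing the dip or improving titer. That evidence is thin, so test any exception against an unseeded batch for filtration time and recovery.
2. After expression, feed the acid with 10% excess tyramine at 22–28 °C. Start near 5 mM/h for OD600 50–75, because faster feeding can overwhelm metabolism.
3. Wait for spontaneous precipitation. If respiration stays low and substrate accumulates, slow the feed early in a run, or harvest late in one.
4. Assay supernatant and whole broth dissolved in pH 11 buffer. Total minus dissolved gives the precipitated amount.
5. Vacuum-filter promptly through 16–40 µm sintered glass, since stored broth filters poorly.
6. Wash once or twice with 30–50 mL of 2% HCl and dry. Check filtrate loss and purity by mass too, because HPLC peak area overlooks salts and cell debris.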